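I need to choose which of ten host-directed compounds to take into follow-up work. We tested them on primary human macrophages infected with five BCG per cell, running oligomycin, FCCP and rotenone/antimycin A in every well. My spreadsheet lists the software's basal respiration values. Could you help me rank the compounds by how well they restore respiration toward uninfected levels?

Check the basal values before ranking. In heavily infected macrophages, FCCP followed by the inhibitors can inflate the subtracted background, even beyond baseline. A compound that merely blunts this rise would appear to rescue mitochondria.

Rerun every condition, including controls, with six standard wells and six receiving vehicle instead of FCCP. Average each condition's normalized rotenone/antimycin A minima from the wells without FCCP, subtract that from its last baseline rate, and rank recovery using those values. The evidence here is slim, so compare final rates between arms. If they agree throughout, use your spreadsheet.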